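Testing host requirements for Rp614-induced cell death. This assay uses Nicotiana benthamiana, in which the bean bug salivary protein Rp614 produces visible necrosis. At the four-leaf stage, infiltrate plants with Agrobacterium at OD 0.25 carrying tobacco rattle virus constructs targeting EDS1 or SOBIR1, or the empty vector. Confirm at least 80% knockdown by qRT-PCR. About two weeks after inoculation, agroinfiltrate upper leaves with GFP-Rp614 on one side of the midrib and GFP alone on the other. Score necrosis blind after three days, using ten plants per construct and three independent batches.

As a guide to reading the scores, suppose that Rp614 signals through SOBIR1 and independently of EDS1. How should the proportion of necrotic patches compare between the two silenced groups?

A necrotic patch reports tissue collapse from any cause, so the first question is whether something besides Rp614 could produce it. Agrobacterium, infiltration damage and tobacco rattle virus can all stress leaves, and silencing an immune component can alter viral load. To distort the comparison, these would have to kill a substantial share of patches within three days. Ordinary infiltrations rarely do so in N. benthamiana, and the GFP half of each leaf would expose such background in the same silenced tissue. If Rp614 were inactive, both halves should remain largely healthy.

The opposite concern is that necrosis could disappear because silenced leaves make less Rp614. That would require a marked loss of transient expression specifically in the SOBIR1 group. Weakening immune perception is more likely to leave Agrobacterium-mediated expression intact or increase it, and all groups carry the virus. GFP fluorescence or an anti-GFP blot before collapse would readily confirm expression.

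Finally, silencing is incomplete and can be patchy, so residual SOBIR1 may support some death. With at least 80% knockdown in the upper leaves being challenged, this is more likely to soften the contrast than erase it. Longer incubation could allow delayed necrosis to catch up, which favours keeping the fixed three-day score.

Under the stated hypothesis, the proportion of necrotic GFP-Rp614 patches should be clearly lower in SOBIR1-silenced plants than in EDS1-silenced plants. The EDS1 group should resemble the empty-vector group, with most patches necrotic, while the SOBIR1 group should show fewer and often weaker lesions, without necessarily reaching zero. GFP-only patches should show little or no necrosis throughout. That pattern would support a requirement for SOBIR1, with no detectable requirement for EDS1 at the knockdown achieved.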